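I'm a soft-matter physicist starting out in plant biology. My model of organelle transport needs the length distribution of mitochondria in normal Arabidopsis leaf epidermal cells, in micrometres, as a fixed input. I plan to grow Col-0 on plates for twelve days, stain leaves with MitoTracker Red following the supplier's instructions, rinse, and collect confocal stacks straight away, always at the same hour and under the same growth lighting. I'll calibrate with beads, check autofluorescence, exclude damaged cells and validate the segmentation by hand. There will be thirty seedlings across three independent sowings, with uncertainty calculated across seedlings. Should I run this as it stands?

The model needs lengths in undisturbed cells, and the images will give lengths in cells that have been soaked in dye and mounted. I should check both the measurement and whether the preparation changes what is measured.

Plant mitochondria are often around a micrometre long, so blur matters at the short end, but beads will characterise it. Chlorophyll fluorescence and segmentation errors are covered. Fixed timing and lighting limit daily variation, and thirty seedlings over three sowings is sensible replication.

That leaves the staining. The supplier's protocol is designed mainly for cultured animal cells, while a leaf has a cuticle that makes uptake uneven. MitoTracker Red accumulates according to membrane potential, so it may label a biased subset, and it can itself disturb mitochondria, particularly under illumination. Meanwhile the leaf, probably excised, sits in liquid with restricted gas exchange. Mitochondrial length reflects fission and fusion, which can respond to stress within the duration of an incubation. Dye stress could shorten them, while low oxygen could elongate them.

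Would any planned check reveal this? The cells could look intact, the outlines could be traced accurately, and all three sowings could agree, because every sample receives the same treatment. I'm unsure of the size or direction of the shift, but it is a credible bias, and a fixed input would carry it into every prediction.

I would make one change before running this. Use an established Col-0 line with a mitochondrial matrix fluorescent protein, imaged immediately after gentle mounting, as the source of the distribution. In a small pilot, compare that line with and without the full staining procedure, and use MitoTracker data only if the distributions agree within your model's tolerance.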